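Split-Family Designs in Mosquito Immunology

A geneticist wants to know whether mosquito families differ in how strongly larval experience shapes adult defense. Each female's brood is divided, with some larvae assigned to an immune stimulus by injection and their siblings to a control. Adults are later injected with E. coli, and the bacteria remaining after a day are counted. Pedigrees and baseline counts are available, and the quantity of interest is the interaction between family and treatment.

Families can be ranked by their response only if the treatment provokes one. Heat-killed bacteria are easy to standardize across broods, yet they may do no more for the adult than a sterile wound. The resulting ranking would mostly be noise.

Build the design around live, tetracycline-sensitive E. coli, delivering about 34,000 colony-forming units in 69 nL to early fourth instars. Plate every inoculum so that dose differences do not masquerade as family differences. Expect average adult loads to fall by more than half.

Allocate siblings to no treatment, sterile broth, killed culture and undegradable microspheres as well. Protection from beads but not dead cells suggests that the stimulus must remain through metamorphosis. This explanation has limited support, from Anopheles gambiae, so confirm the pattern in pooled larvae before committing the pedigree.

Challenge with a tetracycline-resistant strain, count on selective agar, and include sex in the model. Also plate unchallenged siblings without antibiotic, because families may differ in how many larval bacteria they retain.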